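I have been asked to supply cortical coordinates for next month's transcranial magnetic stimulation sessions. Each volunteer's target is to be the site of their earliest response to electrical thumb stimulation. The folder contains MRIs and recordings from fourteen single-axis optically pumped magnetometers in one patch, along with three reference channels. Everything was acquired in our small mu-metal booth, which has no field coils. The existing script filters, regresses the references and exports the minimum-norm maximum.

My targets will only be as good as those maxima, and interference left after regression could displace them. I should try first-order homogeneous field correction before exporting anything.

With bad channels removed and references regressed, I'll put the n unit orientations into the rows of N and form M = I − N pinv(N). Both data and lead field get multiplied by M, and I'll re-estimate the covariance and invert at rank n − 3.

The traces may come out half as tall, since the thumb response is partly uniform across this patch. I mustn't reject the correction for that, because the noise may shrink much more. What I need is |peak mean − baseline mean| / baseline standard deviation, at sensors and sources, with and without correction on matching channels and trials.

I can't assume the benefit carries over to our booth. I'll keep the correction if that ratio rises across volunteers and the maxima sit near the central sulcus. Before sending coordinates, I'll also flag any target where the lead-field norm is low.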